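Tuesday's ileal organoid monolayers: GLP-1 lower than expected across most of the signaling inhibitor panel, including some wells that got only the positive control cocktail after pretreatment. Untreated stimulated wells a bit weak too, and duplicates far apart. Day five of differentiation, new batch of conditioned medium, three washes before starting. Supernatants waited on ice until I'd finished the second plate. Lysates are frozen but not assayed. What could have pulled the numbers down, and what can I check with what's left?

I'd suspect the cultures first, since untreated wells were weak too.

1. The new medium may have reduced L-cell differentiation. Compare batches side by side.
2. Washing may have lifted cells, scattering duplicates. Use two gentle washes.
3. Pretreatment solvent or handling may have suppressed release. Match both across wells.
4. GLP-1 may have degraded, though ice limits this. Add DPP-4 inhibitor, then spin and freeze promptly.

Assay the lysates for total GLP-1 and protein. Low or erratic protein suggests cell loss, while low GLP-1 per protein suggests poor differentiation. Calculate percent secreted (supernatant over supernatant plus lysate), which may rescue the run. If it stays low only in pretreated wells, suspect the solvent or inhibitors. If you measured active GLP-1, reassay leftover supernatants for total to check degradation.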